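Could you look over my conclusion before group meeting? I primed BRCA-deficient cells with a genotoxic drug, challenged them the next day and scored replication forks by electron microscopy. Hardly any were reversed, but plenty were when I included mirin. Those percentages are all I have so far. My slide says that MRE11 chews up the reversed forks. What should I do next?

Change the slide to "Reversal frequency is mirin-sensitive." Priming can increase repriming, and mirin suppresses the detectable gaps and possibly shifts those forks into reversal. Your rescue could therefore appear without degradation.

Next, test for nascent DNA loss on fibers under identical treatments, with challenge alone as your positive control. Separately, compare reversal in primed and unprimed BRCA-proficient cells after challenge, leaving mirin out, since their forks are already protected. Mirin-sensitive shortening in your primed deficient cells supports your conclusion. Intact tracts, more internal gaps and less reversal in proficient cells favor reduced formation.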